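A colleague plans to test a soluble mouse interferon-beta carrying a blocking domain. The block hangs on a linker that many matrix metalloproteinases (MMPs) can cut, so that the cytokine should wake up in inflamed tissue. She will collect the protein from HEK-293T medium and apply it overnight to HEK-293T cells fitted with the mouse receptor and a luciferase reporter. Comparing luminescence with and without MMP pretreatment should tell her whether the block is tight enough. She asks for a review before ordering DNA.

The protein meets HEK-293T cells twice, and those cells make MMPs. They can almost fully activate a masked membrane glycoprotein with this kind of linker, so her untreated sample may already be switched on and a good block could look useless. Her protein is soluble, and results differ between labs, so she should measure the effect in her own system.

She should put a tag on the block and order two more constructs: unmasked interferon, and a masked version with a 3C protease linker of the same length. On a western blot, she should run undigested product beside MMP-digested product and probe for both the tag and interferon. Cleavage removes the tag and moves the interferon band down.

Next she should assay equal amounts of all three proteins, along with medium from mock-transfected cells. Digestion must restore activity, because a misfolded cytokine would also look well blocked. For each masked version, leak is (undigested − mock)/(unmasked − mock).

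If leak is acceptable, her cells can stay. If the 3C version leaks too, the block needs improving. If only the MMP version leaks, the blot shows where to look. Product that is already cut points to the producers, while intact product points to the reporter cells.

For cleavage by the cells, she should first titrate the MMP inhibitor marimastat, during both production and readout if the source is unclear. She should expect it to reduce leak without abolishing it, and must remove it before any deliberate digestion.

If too much remains, she should knock out MMP-2, -11, -15, -16 and -17, which removes the background for the membrane glycoprotein. She can electroporate Cas9 with three guides per gene, sort single cells and sequence each locus. She should then make the interferon in that clone, build her reporter in it too, and judge the block from that assay.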